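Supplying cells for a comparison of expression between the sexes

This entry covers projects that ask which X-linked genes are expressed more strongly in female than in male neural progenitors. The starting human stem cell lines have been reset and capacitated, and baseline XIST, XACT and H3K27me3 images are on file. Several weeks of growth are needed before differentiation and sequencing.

Most people would continue Wnt inhibition with XAF medium, but X silencing can erode faster there, inflating apparent sex differences.

1. Expand all lines in E8, because it preserves XIST longer.
2. Count female nuclei lacking both XIST and H3K27me3 domains as eroded. Biallelic XACT alone misleads, because newly silenced chromosomes can retain it.
3. Recount before differentiating, since evidence for E8 is limited, and start early, since protection is temporary.
4. Check candidate genes by nascent RNA-FISH in XIST-positive cells, to distinguish natural escape from erosion.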